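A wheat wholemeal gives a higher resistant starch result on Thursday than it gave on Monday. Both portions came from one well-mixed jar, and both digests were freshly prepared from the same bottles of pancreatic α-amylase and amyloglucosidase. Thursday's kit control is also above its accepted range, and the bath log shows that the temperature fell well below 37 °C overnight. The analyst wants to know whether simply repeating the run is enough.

Wheat wholemeal readings can double between α-amylase lots, by factors that vary with the flour, while kit controls and purified starch hold steady. Here, however, one bottle supplied both runs, so a lot difference cannot explain the rise. Treat this as an ordinary failed incubation. A cool bath slows digestion and leaves extra starch to be counted as resistant, which also fits the high control. Discard Thursday's values, confirm that the bath holds 37 °C, and repeat the 16-hour digestion. Accept the repeat if the control passes and the replicates agree.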